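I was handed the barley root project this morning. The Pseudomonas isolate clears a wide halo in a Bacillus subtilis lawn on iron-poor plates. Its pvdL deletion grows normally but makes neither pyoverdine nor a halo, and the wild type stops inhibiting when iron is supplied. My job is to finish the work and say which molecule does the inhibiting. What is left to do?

A knockout and added iron both silence one pathway, along with any other antimicrobial that relies on it. So far, then, I only know that the halo needs the pathway.

I'll purify pyoverdine, confirm purity by HPLC, and dose the same lawn and agar around the isolate's own output, with solvent and iron-saturated controls. I'll also measure pigment and inhibition across several iron-poor media, since plentiful pigment without inhibition would suggest it isn't enough. I'll name pyoverdine only if realistic doses recreate that wide halo and the activity purifies with it.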